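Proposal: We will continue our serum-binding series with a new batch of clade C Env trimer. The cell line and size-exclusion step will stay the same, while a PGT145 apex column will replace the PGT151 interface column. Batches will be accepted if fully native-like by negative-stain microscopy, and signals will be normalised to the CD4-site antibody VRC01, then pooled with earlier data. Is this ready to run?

Review: The plan changes the step that decides which molecules are kept, then treats the products as interchangeable. When a population is varied, collecting it by one property also selects whatever accompanies that property. In some adrenal tumour cultures, for instance, organoids form outside the gel in which the cells were plated, so harvesting only the gel yields the wrong structures.

Here each column may take a different subset of trimers. In one clade C trimer, PGT145 material binds less VRC01 and less V3-glycan antibody than PGT151 material. If yours does too, dividing by VRC01 will inflate other responses, and a purification effect will be read as a difference between sera.

The plan is therefore not ready. Affinity purification can alter binding far outside the column antibody's footprint, probably by selecting glycan variants, and your microscopy criterion would pass both batches. Please split one harvest across both columns and a less selective 2G12 reference, with identical size exclusion. Measure every major epitope cluster by surface plasmon resonance, matching captured trimer instead of normalising to VRC01. If the profiles differ, keep PGT151 for the rest of the series.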